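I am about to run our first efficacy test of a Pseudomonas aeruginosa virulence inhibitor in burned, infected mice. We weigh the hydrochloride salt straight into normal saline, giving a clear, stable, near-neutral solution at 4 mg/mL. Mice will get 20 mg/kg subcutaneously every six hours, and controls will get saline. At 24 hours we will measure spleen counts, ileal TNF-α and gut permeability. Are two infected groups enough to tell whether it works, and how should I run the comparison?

Two groups are enough. I would worry if the compound needed a solvent such as DMSO with PEG400, which can suppress P. aeruginosa and inflammation and so leave less disease for a drug to treat. That would call for a different vehicle and a pilot against saline. Your compound goes directly into saline, so your vehicle group already is the saline reference. Proceed with the ordinary design.

1. Confirm the volume. Dividing 20 mg/kg by 4 mg/mL gives 5 mL/kg, or 125 µL for a 25 g mouse. Sterile-filter the solution and verify its concentration.

2. Name one primary outcome in advance, such as log10 colony-forming units per gram of spleen. Treat the other two as secondary.

3. Set the group size from your model's variability. For 80% power at a two-sided 5% level, you need roughly 16 × (standard deviation ÷ difference worth detecting)² mice per group. Round up and add a margin, particularly if the answer is small.

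4. Randomize the mice, spreading both treatments across cages and experimental days. Code the syringes so that those dosing and measuring are blinded.

5. Give controls the same volume at the same site and times. Keep fluid resuscitation, analgesia and humane endpoints identical, because supportive care affects burn outcomes.

6. Collect tissues at the same interval after infection, and process the groups together. Decide beforehand how you will handle counts below the detection limit and animals removed early.

7. Compare the log counts with Welch's t-test, or a rank-based test if many fall below detection. Report the difference with its confidence interval, show each animal's value, and present the secondary outcomes alongside.

You can read the resulting difference as the effect of the compound at this dose and schedule. There is no need to reformulate or to add a separate vehicle pilot.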